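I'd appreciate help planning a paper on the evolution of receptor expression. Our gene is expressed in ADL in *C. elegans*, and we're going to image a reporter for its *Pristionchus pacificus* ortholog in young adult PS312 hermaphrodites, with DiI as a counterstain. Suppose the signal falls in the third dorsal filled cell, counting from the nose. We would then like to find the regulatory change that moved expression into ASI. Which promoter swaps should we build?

The usual first move would be to exchange promoter fragments between the species, but you could be mapping a change that never occurred. In *P. pacificus*, the third cell is AM2, and its axon makes a strong case for ADL: it avoids the amphid commissure and sends branches dorsally and ventrally. The two cells before it are provisionally ADF (AM9) and ASK (AM4). The row merely looks like the ASK, ADL and ASI you know.

I would settle the cell's identity before cloning.

1. Stain separate batches with DiI and DiO, using a reporter color that you can distinguish from both.
2. Check that the only dorsal DiO cell on each side corresponds to the third DiI cell. If it does not, validate the staining in *C. elegans* and trace the axons before going further.
3. Score whether your reporter lies in that cell.

If it does, describe the expression as AM2 (ADL), conclude that it is consistent with conservation between the species, and drop the swaps aimed at explaining a move to ASI.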